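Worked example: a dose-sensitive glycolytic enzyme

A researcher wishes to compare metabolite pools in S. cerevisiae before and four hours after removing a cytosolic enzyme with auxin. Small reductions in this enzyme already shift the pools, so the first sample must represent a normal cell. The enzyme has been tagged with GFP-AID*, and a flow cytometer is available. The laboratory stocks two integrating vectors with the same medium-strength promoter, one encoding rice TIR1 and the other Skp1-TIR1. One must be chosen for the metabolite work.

The better starting choice is Skp1-TIR1. A receptor already joined to its ligase partner sounds more likely to attack the enzyme prematurely, but in this yeast the fusion tends to be the gentler form. It leaves the baseline nearly intact and removes most of a cytosolic target in about three hours. Plain TIR1 works sooner, yet may cost around a third of the protein beforehand, which would spoil the first sample.

These expectations come from sparse reporter data and need confirming. Transform the tagged strain with each vector, subtract autofluorescence, and calculate the uninduced loss as 1 − F(with receptor)/F(without receptor), where F is fluorescence. Next, give early log cultures of all three strains 1 mM of the auxin NAA and record F(t)/F(0) for four hours. The receptor-free culture shows how much signal falls from treatment alone.

Accept the fusion if it loses less at baseline and finishes in time. Finally, compare uninduced metabolite pools with those of an untagged strain, because the tag may disturb the enzyme even when growth is normal.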